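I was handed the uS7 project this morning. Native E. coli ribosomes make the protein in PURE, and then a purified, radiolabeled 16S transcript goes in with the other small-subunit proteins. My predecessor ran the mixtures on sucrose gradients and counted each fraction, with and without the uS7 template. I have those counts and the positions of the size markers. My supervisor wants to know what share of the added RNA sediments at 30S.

Could the native ribosomes fake this signal? They could if I were measuring reporter translation. Then I'd check a published orthogonal Shine–Dalgarno sequence against our ribosomes, since labs disagree about leak, and perhaps complement the standard site and its 16S partner if it leaked. But my signal is radioactivity in the added RNA, and native subunits are unlabeled. What they translate contributes no counts. I'll subtract counter background, divide the 30S peak counts by total recovered counts, and compare the two conditions, reporting the result as sedimentation without claiming activity.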